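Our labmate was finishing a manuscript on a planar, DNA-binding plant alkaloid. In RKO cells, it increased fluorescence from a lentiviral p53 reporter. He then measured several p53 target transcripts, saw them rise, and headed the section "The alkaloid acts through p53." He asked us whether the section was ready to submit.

The customary way to validate a reporter is to measure endogenous targets, but here one side effect can produce both signals. Intercalators that displace histones can activate integrated p53 reporters in cells with no p53, and at least one raises the native transcripts as well. Adding a blot would not settle matters, since p53 can build up without causing the response.

We advised him to repeat both measurements in wild-type RKO cells beside a matched knockout pool, verified by blotting after treatment. The essential control is etoposide or bleomycin, which injures DNA but leaves histones in place and should induce fluorescence only when p53 is present. Aclarubicin should induce it in either genotype. Because reports from different labs disagree, he needs to see whether that pattern holds in his hands.

Across closely spaced doses, he should express signals per cell and give both fold change and absolute gain, checking that knockout fluorescence exceeds background. His heading stands if knockout eliminates induction. Otherwise, he should report a p53-independent component and assay histone loss alongside DNA damage.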